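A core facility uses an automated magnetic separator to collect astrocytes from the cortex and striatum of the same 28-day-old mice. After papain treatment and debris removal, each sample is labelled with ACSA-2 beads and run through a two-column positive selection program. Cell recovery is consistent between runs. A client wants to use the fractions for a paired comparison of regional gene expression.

Question 1. ACSA-2 is the only marker being used to sort this juvenile tissue. Why does that matter, even with two columns?

Answer. Some O4-positive oligodendrocyte-lineage cells probably bind ACSA-2 beads too, and the instrument retains labelled cells on every pass. The output may be just three-fifths astrocytes and about one-third oligodendroglia.

Question 2. How should the run be changed?

Answer. Begin with Fc block and a 15-minute cold incubation with anti-O4 beads. Wash, run a depletion program and keep the negative fraction. Label that fraction with ACSA-2 beads for 15 minutes, wash again and run positive selection. The order is essential, because astrocytes already bearing beads would be discarded during depletion. Plan for approximately 85% astrocytes and 6% O4-positive cells.

Question 3. What must be checked before the regions are compared?

Answer. Those expectations are tentative and need confirming on this instrument, so process one suspension both ways. Then measure ACSA-2 and O4 on live single cells from each region. Different amounts of carry-over could otherwise be mistaken for regional specialization of astrocytes.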